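When does a second test tell me nothing new? I've been reading that milling a delicate drug with a carrier can lose much of it, probably through impact heating and shear. Three standard physical tests can still look fine, since none establishes intact drug content.

Likewise, mapping a protein's DNA binding sites by antibody capture can miss those near gene starts, possibly because other machinery is in the way. Another map made similarly tends to repeat the gaps. Each set of checks has a common blind spot.

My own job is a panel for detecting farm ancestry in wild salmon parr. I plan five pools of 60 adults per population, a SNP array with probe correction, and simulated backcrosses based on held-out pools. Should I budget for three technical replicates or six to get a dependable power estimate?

Replicates and holdouts are my repeated maps, since all are pooled readings. Extra runs reduce noise, but pools can inflate Fst despite replication, probably partly because scarce alleles register as zero. I'd have a precise but optimistic estimate of backcross detection.

I'll stay with three, and spend the savings on my version of a content assay: individual genotypes for some pools' members. Panel Fst calculated both ways, against one comparison population, will give the inflation. Before simulating, I'll replace 0 and 1 with 0.025 and 0.975, then draw the populations together until Fst loses at least that amount.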